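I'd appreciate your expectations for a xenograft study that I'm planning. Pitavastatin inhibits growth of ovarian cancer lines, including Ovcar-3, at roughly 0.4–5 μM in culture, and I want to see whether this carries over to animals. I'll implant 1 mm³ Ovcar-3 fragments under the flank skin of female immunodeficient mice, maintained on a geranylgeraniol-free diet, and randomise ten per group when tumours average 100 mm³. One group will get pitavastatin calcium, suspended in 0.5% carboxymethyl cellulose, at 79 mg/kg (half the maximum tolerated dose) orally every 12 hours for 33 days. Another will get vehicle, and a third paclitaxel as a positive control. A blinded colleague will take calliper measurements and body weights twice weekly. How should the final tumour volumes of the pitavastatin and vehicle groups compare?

Let's put ourselves inside an Ovcar-3 cell. By the time our tumour reaches 100 mm³, we have recovered from transfer, acquired a blood supply and resumed dividing. We continually need geranylgeranyl pyrophosphate to attach new Rho, Rac and Rab proteins to membranes. When pitavastatin arrives, production falls within minutes to hours, and we become steadily more vulnerable as our existing prenylated proteins turn over.

Does enough drug reach us? A suspension must dissolve, the liver takes its share, and plasma proteins bind much of the remainder. However, pitavastatin is well absorbed and undergoes relatively little metabolism. As a rough estimate, 79 mg/kg is about 180 μmol/kg, so even a few percent of that distributed through the body gives several micromolar total drug. The free concentration will be lower, although serum also binds drug in culture. Levels will dip between doses, and we may recover some prenylation then, but another dose comes after 12 hours, 66 times in all. To escape entirely, we would need to spend most of each day below an effective concentration. At half the maximum tolerated dose, troughs are more likely to limit the response than abolish it.

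Could we get around the block? We can take cholesterol from lipoproteins, but it cannot prenylate our proteins. Dietary geranylgeraniol could rescue us, but this diet removes that supply. We therefore remain under repeated pressure up to the last measurement, dividing less and increasingly entering apoptosis, while our counterparts in vehicle mice keep growing.

We should expect final tumour volumes to be clearly smaller with pitavastatin than with vehicle, with the curves separating over the first couple of weeks. Strong growth suppression is likely, and stasis or regression from the starting 100 mm³ is plausible, although the culture potencies cannot give us an exact percentage. The design can go ahead as planned.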